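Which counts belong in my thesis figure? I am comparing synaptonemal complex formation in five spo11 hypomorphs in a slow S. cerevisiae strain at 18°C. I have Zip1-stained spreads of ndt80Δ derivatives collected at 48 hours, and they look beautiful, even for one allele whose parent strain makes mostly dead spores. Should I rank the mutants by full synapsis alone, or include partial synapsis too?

Repeat the comparison in the NDT80 parents before ranking anything. Long, cold arrest can turn rare synapsis into synapsis in most nuclei, which may explain your beautiful but sickly mutant. Other alleles hardly benefit, so neither count from those slides gives a trustworthy order.

Stay at 18°C, sample around 30 hours, and find each parent's prophase peak. Let Red1 staining identify at least 100 prophase nuclei. Then plot (partial + full) / Red1-positive nuclei alongside full / (partial + full), requiring two Zip1 lines for partial. Your existing slides show what extra time permits.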